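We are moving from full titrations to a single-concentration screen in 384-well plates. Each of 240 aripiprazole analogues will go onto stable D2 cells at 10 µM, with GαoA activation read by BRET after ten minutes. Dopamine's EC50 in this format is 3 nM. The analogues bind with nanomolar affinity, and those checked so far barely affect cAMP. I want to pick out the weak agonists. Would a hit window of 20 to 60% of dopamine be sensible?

The usual way to set a window is to raise the cAMP response a little to allow for a more sensitive assay, but that would probably discard the compounds you want. Dopamine's potency suggests a large receptor reserve. At 10 µM your analogues will occupy nearly every receptor, and even feeble activation can then saturate the sensor. Expect weak agonists at 95 to 100%, including some that looked silent in cAMP.

First run a pilot plate with vehicle, dopamine and aripiprazole. This matters because not every lab sees such saturation. If aripiprazole matches dopamine, remove the upper cutoff and use the screen only to call compounds active or inactive.

Next, titrate the actives in Gαi1 activation or arrestin recruitment, keeping read time and GRK2 levels fixed. Leave the fitted tops free and select your weak agonists from those plateaus.

If you later want bias estimates, collect full curves and fit the operational model. Subtract dopamine's transduction coefficient, log(τ/KA), from each analogue's, and test whether that difference changes between pathways.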